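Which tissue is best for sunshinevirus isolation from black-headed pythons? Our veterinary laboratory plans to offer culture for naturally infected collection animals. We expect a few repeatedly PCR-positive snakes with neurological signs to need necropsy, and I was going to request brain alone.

Request more than brain. In carpet pythons months after inoculation, damaged brain fails in routine culture, whereas high-load swabs yield virus and liver and kidney often do. Your species and natural infections may differ.

From those first cases, culture hindbrain, pooled liver and kidney, and a same-day oral-cloacal swab. Run positive and uninfected controls, verify lesions histologically, and count only cultures with syncytia plus qPCR confirmation. Universal negatives settle nothing. If brain succeeds at least as often, keep it. If damaged brain fails while others grow, request those instead.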